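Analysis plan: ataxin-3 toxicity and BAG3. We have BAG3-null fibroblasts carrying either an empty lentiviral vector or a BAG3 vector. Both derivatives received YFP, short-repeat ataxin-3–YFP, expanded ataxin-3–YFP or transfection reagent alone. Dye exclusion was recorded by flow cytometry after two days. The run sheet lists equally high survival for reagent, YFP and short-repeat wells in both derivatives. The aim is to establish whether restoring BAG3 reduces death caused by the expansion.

Reference condition. We will use conventional normalisation to YFP. That choice misleads when a line with impaired proteostasis is killed by the control construct, because its lowered denominator disguises both its sensitivity and any rescue. In this experiment, the control constructs cost no viability relative to reagent alone, and this was recorded in the transduced derivatives under analysis. YFP is therefore suitable, and it has the advantage of comparing transfected cells with other transfected cells.

Procedure.

1. Exclude debris and doublets consistently, retaining dead cells. Select YFP-positive events in wells that received DNA. Apply all gates except the YFP gate to reagent wells.

2. Calculate V, the fraction of gated cells that exclude the dye, for each well.

3. Tabulate raw reagent values, V(YFP) / V(reagent) and V(short) / V(reagent) for each derivative. These document the agreement already on the run sheet.

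4. Within each derivative and independent transfection, calculate V(short) / V(YFP) and V(expanded) / V(YFP). These are the main outcomes.

5. Compare the expanded and short forms within each derivative. Attribute toxicity to the expansion only if the expanded form gives lower survival.

6. Compare that difference between empty-vector and BAG3-restored cells, treating independent transfections as the replicates. Show individual values and the uncertainty of the estimate.

7. Repeat the calculation with identical gates on all wells to confirm that the conclusion does not depend on selecting fluorescent cells.

Interpretation. A smaller expansion-related loss in restored cells will support protection by BAG3. If the losses are alike, we will report that no protection was detected at two days, within the precision of the assay. Matching ratios can be read at face value here because their denominators also match.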